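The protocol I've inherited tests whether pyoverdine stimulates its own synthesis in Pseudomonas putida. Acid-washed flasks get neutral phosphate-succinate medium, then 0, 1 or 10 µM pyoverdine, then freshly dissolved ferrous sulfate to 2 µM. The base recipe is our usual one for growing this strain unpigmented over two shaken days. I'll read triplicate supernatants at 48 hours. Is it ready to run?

Anyone would ask about stray iron on the glass, but acid washing covers that.

More interesting is that I'm offering cells something they can secrete, and a control that doses itself leaves an addition little to do. That takes a control in which production is switched on. With 2 µM ferric chloride it would be: the iron-limited cells would pour out pyoverdine, and my supplement would seem to inhibit them by delivering iron.

This recipe, however, uses fresh ferrous sulfate, which can repress synthesis for two days without a chelator, and our strain grows unpigmented in it. The pyoverdine also goes in first, ready to bind the iron.

So my zero is a real zero, and I'll run the protocol as written. I'll divide absorbance at 400 nm by 0.019 for micromolar pyoverdine in a 1 cm cuvette, subtract each dose, and compare with the controls.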